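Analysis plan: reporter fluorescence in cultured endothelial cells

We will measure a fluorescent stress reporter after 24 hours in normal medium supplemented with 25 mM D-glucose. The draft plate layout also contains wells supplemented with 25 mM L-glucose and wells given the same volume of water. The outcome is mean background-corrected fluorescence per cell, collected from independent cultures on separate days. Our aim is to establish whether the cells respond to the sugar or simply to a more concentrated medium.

Every plate will also carry wells with 25 mM sorbitol, beginning with the first culture. L-glucose is a reducing sugar that can have biological effects of its own, so using it as the sole osmotic reference could conceal a real glucose response.

Treating culture day as a block, we will estimate three differences with 95% confidence intervals. Their interpretation assumes that effects add.

1. Sorbitol minus water estimates the osmotic contribution.
2. L-glucose minus sorbitol estimates the nonosmotic contribution common to both glucoses.
3. D-glucose minus L-glucose estimates the contribution requiring metabolism or stereospecific recognition.

We will also compare D-glucose directly with sorbitol, because a nonsignificant sorbitol effect establishes little. Agreement between the glucoses will be called osmotic only if sorbitol produces a comparable change. If both exceed sorbitol, we will report evidence for a glucose effect independent of metabolism, without assigning a mechanism. An ambiguous sorbitol result will prompt a repeat with a chemically unrelated osmolyte.

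Evidence for L-glucose activity is limited and varies by readout, so these comparisons will determine whether it occurs in our cells.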